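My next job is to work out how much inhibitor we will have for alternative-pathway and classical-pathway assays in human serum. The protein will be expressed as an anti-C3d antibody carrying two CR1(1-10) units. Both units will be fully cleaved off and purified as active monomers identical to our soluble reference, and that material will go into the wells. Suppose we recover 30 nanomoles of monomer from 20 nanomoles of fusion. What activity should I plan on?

I should count the recovered units, so 30 nanomoles will act like 30 nanomoles of reference in either pathway.

Counting would mislead me with intact two-unit 3d8b anti-C3d fusions. In human serum those have roughly 6 to 12 times the monomer's molar potency in the alternative pathway, without that large gain in the classical one. But my wells will contain only ordinary monomer, with no antibody or tether.

I'll divide the recovered moles by the final volume to get the stock concentration and use our usual reference dilutions for each assay.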